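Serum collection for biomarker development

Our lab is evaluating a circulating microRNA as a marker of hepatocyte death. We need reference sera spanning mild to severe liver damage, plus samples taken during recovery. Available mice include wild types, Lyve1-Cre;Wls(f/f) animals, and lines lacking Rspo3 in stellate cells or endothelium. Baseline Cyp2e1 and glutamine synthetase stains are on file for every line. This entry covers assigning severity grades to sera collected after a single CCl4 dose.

1. Grade every donor by measured ALT/AST and necrosis on day 2. Grading by Cyp2e1 width would label Wls mutants as mildly injured, yet they can have no detectable damage while retaining positive cells. A correct negative biomarker result would then look like a miss.
2. Include identically dosed controls and vehicle groups for each line, because weakened pericentral markers have no single outcome. Expect reduced necrosis with stellate Rspo3 loss and unchanged injury with endothelial Rspo3 loss.
3. Never score absent glutamine synthetase as damage, because deletion alone can cause it.
4. Pilot an earlier bleed before labeling Wls sera as negative. Support for their protection is limited, and a slight or brief injury could still release your marker.
5. For recovery sera from Wls-deficient mice, use Cdh5-CreERT2 and start three daily tamoxifen doses after CCl4, so that zonation is intact at exposure. Give Cre-only controls the same treatment.
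6. Bank those recovery sets as matched only if initial enzyme rises and histology agree. Otherwise, later differences may reflect unequal starting damage.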